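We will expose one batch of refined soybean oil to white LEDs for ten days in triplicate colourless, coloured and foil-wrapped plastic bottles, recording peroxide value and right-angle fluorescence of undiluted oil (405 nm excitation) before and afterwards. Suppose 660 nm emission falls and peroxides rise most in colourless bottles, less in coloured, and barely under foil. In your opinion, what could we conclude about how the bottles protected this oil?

The two measurements report on related parts of the same process. Red emission near 660 nm under 405 nm excitation is characteristic of chlorophyll-type pigments, mainly pheophytins, traces of which survive refining. These pigments absorb visible light and generate singlet oxygen, which converts unsaturated fatty acids to hydroperoxides, and they gradually bleach during exposure. Falling emission therefore indicates pigment loss, while peroxide value measures primary oxidation of the oil itself. The foil-wrapped bottles show how much change occurs over ten days without light, and here that is very little.

With only one batch, one might wonder whether its residual pigment is unusually high or low. That could affect the starting fluorescence and the speed of photo-oxidation. To distort the comparison, however, pigment content would have to differ between the bottle groups at the outset. Every bottle is filled with the same oil and compared with its own starting reading, so it does not. Another batch might give larger or smaller changes, but the question concerns this oil, and using a single batch helps to isolate the effect of the packaging.

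The pattern is also coherent. Pigment loss and peroxide formation follow the same order, and both are smallest where light is excluded. This is what we would expect if the coloured plastic removes some of the light that drives pigment-sensitised oxidation and the foil removes essentially all of it.

Provided the differences clearly exceed the scatter among triplicates, you could conclude that the packaging protected this oil by limiting its exposure to light. Over ten days under these LEDs, foil almost completely prevented pigment bleaching and peroxide formation, coloured bottles gave partial protection, and colourless bottles protected the oil least.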